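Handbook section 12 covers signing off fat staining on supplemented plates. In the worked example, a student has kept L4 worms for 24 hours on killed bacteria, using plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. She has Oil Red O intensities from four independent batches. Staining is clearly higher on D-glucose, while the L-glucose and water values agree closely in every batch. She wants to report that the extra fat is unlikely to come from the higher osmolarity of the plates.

1. Look at the L-glucose group first, because it decides whether these plates can answer the question. L-glucose shares the chemical reactivity of D-glucose and can be biologically active. When both sugars shift a readout, you need equimolar sorbitol to tell an osmotic effect from another effect they share. Here L-glucose tracks water, so there is no shared response to explain.

2. Calculate L-glucose minus water with a confidence interval, treating batches as replicates. Confirm that the interval excludes anything near the D-glucose increase, since a nonsignificant difference could merely reflect noise.

3. Calculate D-glucose minus L-glucose in the same way. These plates received equal amounts of solute, so a clear difference argues against osmolarity.

4. Approve the conclusion as the student proposed it. The L-glucose control has done its job, and this claim needs no further plates.

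5. Keep the wording specific to fat staining, because L-glucose may affect other readouts. The increase probably requires metabolism or stereospecific recognition of D-glucose, but these groups cannot say which.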